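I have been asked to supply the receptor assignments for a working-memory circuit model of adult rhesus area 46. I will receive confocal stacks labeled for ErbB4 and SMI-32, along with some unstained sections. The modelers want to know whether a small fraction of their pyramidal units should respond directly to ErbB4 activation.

Rushing this could give pyramidal units a receptor borrowed from other cells. Some large multipolar ErbB4 neurons in this area have dendrites that stain with SMI-32. I think they are interneurons, but I cannot dismiss atypical or obliquely cut excitatory cells.

I'll therefore search the stacks for each candidate's soma, requiring pyramidal form and a dominant apical dendrite. The unstained sections will get ErbB4 plus neurogranin as an independent principal-cell check. I'll flag mixed evidence as unresolved and send a pyramidal fraction only if both tests back it.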